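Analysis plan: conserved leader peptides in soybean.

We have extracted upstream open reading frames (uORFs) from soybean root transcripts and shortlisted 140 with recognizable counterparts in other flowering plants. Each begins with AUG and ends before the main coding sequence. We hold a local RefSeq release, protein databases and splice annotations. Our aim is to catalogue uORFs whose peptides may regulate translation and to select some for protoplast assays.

Some candidates may really encode the main protein's N-terminus. We will judge this by the proportion of fused homologues. Excluding everything fused in distant species would lose true regulators, whose fused splice variants can make up around a quarter of homologous transcripts.

1. Each uORF will be searched against RefSeq transcripts by tBLASTx, allowing E-values up to 2000 because the queries are short. Hits must also match the main ORF at E below 0.1, in frame within their largest ORF.

2. A uORF match inside that largest ORF, in any frame, will be scored as fused. All others will be scored as separate.

3. Where at least ten transcripts qualify, we will compute fused / (fused + separate).

4. Known peptide-dependent plant regulators, including the S-adenosylmethionine decarboxylase uORF, will be scored first. We will set aside candidates at 0.3 or above, provided this retains the controls in our release. Otherwise, we will adjust the cutoff before filtering.

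5. The same peptide region must be conserved in three or more orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. This indicates constraint, which an N-terminal segment could also show.

6. Survivors will be checked against protein records and splice variants. Fusions in a few species will be accepted. Widespread fusions will place a candidate on an ambiguous list that remains eligible for assays.

7. Reporters will carry either the native leader or one with the conserved region frameshifted and the frame restored before the stop. Activity will be normalized to a co-transfected control and divided by normalized reporter mRNA. Higher mutant translation will support sequence-dependent repression. No difference will be inconclusive, since a metabolite or condition may be missing.

Our report will state that passing does not prove function, that the cutoff has no measured error rates, and that evidence for regulators near it comes from a single family.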